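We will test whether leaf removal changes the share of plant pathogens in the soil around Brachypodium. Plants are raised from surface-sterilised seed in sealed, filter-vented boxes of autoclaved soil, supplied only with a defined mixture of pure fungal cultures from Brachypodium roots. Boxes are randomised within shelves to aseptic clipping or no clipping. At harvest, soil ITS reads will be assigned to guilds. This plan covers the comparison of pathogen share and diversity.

A summed pathogen share can misrepresent pressure on a study plant when another host, such as moss in outdoor pots, supports a parasite that drives the total. These boxes are sealed and start from sterile soil, so Brachypodium is the only plant present, and the fungi all came from its roots. We will therefore analyse the guild as a whole in the standard way.

The box will be the experimental unit. Pathogen reads out of total fungal reads will be fitted with a beta-binomial model, using clipping as the predictor and shelf as a block. Shannon diversity within the guild will be calculated at a common read depth and fitted with a linear model containing the same terms. Both effects will be reported with 95% confidence intervals.

A clear difference will be described as an effect of clipping on the relative abundance or diversity of putative pathogens associated with Brachypodium. Explanations involving the plant, including induced defences and altered tissue supply, will then be reasonable subjects for the next experiment.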